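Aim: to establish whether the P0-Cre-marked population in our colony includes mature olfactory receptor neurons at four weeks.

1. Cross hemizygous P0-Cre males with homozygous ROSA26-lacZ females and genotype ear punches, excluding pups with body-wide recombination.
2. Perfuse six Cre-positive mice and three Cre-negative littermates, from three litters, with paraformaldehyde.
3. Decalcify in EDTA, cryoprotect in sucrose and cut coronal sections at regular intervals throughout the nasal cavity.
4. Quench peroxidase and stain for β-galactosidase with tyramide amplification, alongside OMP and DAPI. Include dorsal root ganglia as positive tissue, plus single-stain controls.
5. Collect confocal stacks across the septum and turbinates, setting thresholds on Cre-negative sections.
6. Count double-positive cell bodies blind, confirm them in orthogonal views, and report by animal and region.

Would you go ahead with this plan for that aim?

The signal we will count is dye deposited wherever peroxidase is active, so let's imagine that no mature olfactory neurons are marked and ask what could still look double-positive. Residual tissue peroxidase, nonspecific antibody binding, autofluorescence and slight reporter leak are all candidates. However, the Cre-negative littermates carry the same reporter and undergo the same processing, so quenching and setting thresholds on their sections address all four. Endogenous galactosidase activity matters little because we are detecting the bacterial protein with an antibody.

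The more specific worry is signal borrowed from neighbours. P0-Cre can mark ensheathing cells, which wrap OMP-positive axons, and any labelled supporting cells would lie tightly against neurons. In a flat projection, either could mimic coexpression, especially with some tyramide spread. But we are counting cell bodies with DAPI and confirming them in orthogonal views, which should distinguish a filled neuron from an adjacent process. Single-stain controls cover bleed-through.

Could we miss real labelling instead? Fixation and decalcification can weaken detection, but EDTA is gentle, antibody staining needs no surviving enzyme activity, and amplification helps with modest ROSA26 expression. The ganglia show that recombination and staining work, while marked cells beneath the epithelium should provide a check within the decalcified sections. Sampling throughout the cavity reduces the chance of missing patches.

Finally, the reporter records Cre activity at any point in a cell's history. Introducing Cre through the father avoids maternal carryover, and excluding body-wide recombination removes the obvious early events. Transient Cre expression within the olfactory lineage would undermine a claim of neural crest origin, but our aim asks only whether the marked population includes mature neurons, and those cells would legitimately count.

I would go ahead as planned. I am fairly confident that the risk of false colocalisation is low, and that confirmed double-positive cell bodies across animals would show that this colony's marked population includes mature olfactory receptor neurons.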